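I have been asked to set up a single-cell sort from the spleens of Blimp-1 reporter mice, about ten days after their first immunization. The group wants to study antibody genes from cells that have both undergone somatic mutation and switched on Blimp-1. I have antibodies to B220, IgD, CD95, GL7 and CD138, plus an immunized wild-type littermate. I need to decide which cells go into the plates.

My main decision is how to use GL7. Cells appear to lose it as Blimp-1 rises, so requiring it would cost me a mutated population and skew recovery toward early stages. Ignoring it would admit reporter-dim, mostly germline cells that are probably extrafollicular. I need to read both signals together.

First, I will gate B220-positive, IgD-low, CD95-positive cells with GL7 unrestricted and plot GL7 against the reporter. The littermate's germinal center cells will set the detection threshold. I will split the positive range, roughly 1.5 to 2 logs, into dim and bright, guided by CD138, which appears mainly on bright cells.

Next, I will collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. I will reject GL7-negative dim cells, along with conventional B220-intermediate, CD138-positive plasma cells, which are bright but mostly unmutated this early.

I won't exclude on CD138 alone, because late germinal center cells express it. Instead, I will index-sort and use the recorded B220, CD95 and CD138 levels to refine the plasma cell boundary. Light zone and dark zone gates would lose wanted cells, so I will omit them. Everything goes directly into PCR plates, since bright cells clone poorly on feeders.

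Then I will sequence a few cells from every fraction, including the rejects, because retained cells cannot tell me what I missed. Follicular B cells will give my background error, and reporter-negative germinal center cells my mutated reference. Using in-frame sequences without premature stops, and bases with quality scores of at least 30, I will calculate mutation load as 100 × germline mismatches ÷ bases assessed. A fraction stays if most of its cells exceed background.

This check matters because the evidence is thin, particularly for GL7-negative dim cells. Mutation only implies germinal center origin and does not establish antigen specificity. Another reporter, tissue, antigen or time point, or a recall response, would need fresh checks.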